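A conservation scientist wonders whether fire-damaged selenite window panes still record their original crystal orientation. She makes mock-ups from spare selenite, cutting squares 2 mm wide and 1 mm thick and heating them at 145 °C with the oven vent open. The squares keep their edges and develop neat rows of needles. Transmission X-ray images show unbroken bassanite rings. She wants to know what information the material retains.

**How do neat needles and unbroken rings arise in one specimen?**

They come from different depths. Water leaves the surface easily, allowing oriented bassanite to grow in the solid state. Deeper down, it probably pools, dissolves gypsum and precipitates crystals pointing every way. An open vent cannot drain those pools. The X-rays mainly sample this interior, so the rings conceal surface inheritance while the needles exaggerate overall order.

**What should she do to reveal any inheritance?**

The decisive move is to reduce the size before heating. She should pass ground, unheated selenite through a 35 µm sieve and bake it at 130 °C for an hour, with whole squares as controls. Dividing percentage weight loss by 15.7 estimates conversion. Losses nearing 20.9% mean soluble anhydrite, which air rapidly turns back into bassanite. Products belong under dry nitrogen.

Next she should spread the powder on carbon-coated TEM grids using absolute ethanol and quickly collect diffraction from multiple grains and positions, within about 3,000 electrons/Å². Single-crystal spots from a porous grain that was once one crystal favour inheritance. If weak h0l reflections with odd l disappear, the beam has made insoluble anhydrite. Fresh rings need indexing because CaO can form too.

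For the squares, she should derive pole figures from a complete turn in 5° increments on an area detector. A still transparent square, given 30 minutes at 100 °C, can be checked in transmitted light for cavities and disordered fibres.

**How far could she trust a reconstructed orientation?**

Bassanite's c-axis should follow gypsum's chains, which are [101] in I2/a or I2/c and [100] in C2/c, so she must name her setting. Proving that relationship for oven heating requires indexing the parent. Evidence across sizes is sparse, and she needs a thickness series on one instrument to learn where order fails. Humid fire conditions need separate checks.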